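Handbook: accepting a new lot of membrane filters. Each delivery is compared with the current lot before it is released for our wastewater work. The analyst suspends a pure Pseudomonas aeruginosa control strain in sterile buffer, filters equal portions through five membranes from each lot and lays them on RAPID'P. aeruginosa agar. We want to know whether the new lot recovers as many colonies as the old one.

The normal practice is to count straight from the membrane, which misleads when a sample holds mixed flora. With effluent, true colonies are mostly brown-tinged, plain blue or green ones are usually other bacteria, and restreaking on the same agar removes about a quarter of presumptives. This suspension contains just one known strain in sterile buffer, so direct counting is correct and restreaking would add nothing.

1. Run a buffer-only membrane from each lot, because clean blanks show that the materials contributed no colonies.
2. Incubate everything together on one agar batch at 41.5 °C for 21 ± 3 hours, so that only the filters differ.
3. Check that the current lot gives 10–80 colonies per membrane, since sparse plates are imprecise and crowded colonies merge. Otherwise, repeat at another dilution.
4. Count colonies of every shade, as all come from the control strain.
5. Calculate relative recovery as 100 × new-lot mean / current-lot mean, which expresses any shortfall as a percentage.
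6. Release the lot if it meets the laboratory's preset limits, so that every delivery is judged alike.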